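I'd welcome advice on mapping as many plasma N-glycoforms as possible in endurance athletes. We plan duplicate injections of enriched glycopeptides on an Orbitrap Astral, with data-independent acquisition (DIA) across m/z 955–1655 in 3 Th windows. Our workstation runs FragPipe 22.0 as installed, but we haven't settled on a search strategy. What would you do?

Most people would fear mixed spectra, but windows that narrow keep them to a few percent.

I would watch instead for software that vets candidates on a credential some real ones lack, because the remainder then passes for the whole. Biophysicists who accept only circular tracks from beads on molecular motors similarly discard many working motors.

With a library, your credential would be a UniMod identifier, and you would underestimate your athletes' glycan diversity. The default glyco-N-DIA workflow exports nothing without one. Expect only about 55% of identifications to get through, with no cure from additional runs or glycans.

Search the DIA spectra directly in Byonic, using MS1-derived precursors, two per scan. Don't substitute DIA-Umpire, which delivers roughly a quarter as many matches, or MSFragger's data-dependent mode, which delivers hardly any. Set precursor and fragment tolerances to 10 and 20 ppm, and keep matches passing a 1% false discovery rate in both injections.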